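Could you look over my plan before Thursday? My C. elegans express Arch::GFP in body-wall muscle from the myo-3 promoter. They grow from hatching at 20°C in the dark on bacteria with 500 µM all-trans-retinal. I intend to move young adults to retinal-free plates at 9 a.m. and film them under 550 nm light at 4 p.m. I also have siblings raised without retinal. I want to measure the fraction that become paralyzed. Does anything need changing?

Your schedule is fine. Removing retinal causes trouble when Arch is made only after the supply ends, as with withdrawal at the time of a heat-shock induction. Free retinal seems to run low within about 6 hours, well before the roughly 12 hours that induced Arch needs.

Your myo-3 promoter, however, drives expression throughout growth. Arch has been present and loading during days of feeding, and loaded Arch can work for at least a day after withdrawal. A seven-hour gap is well within that span, so proceed as usual.

1. Pick fluorescent adults, transfer them at 9 a.m., and keep them dark.
2. Handle the siblings raised without retinal identically, so that they reveal any effect of light alone.
3. Calculate intensity as power divided by illuminated area. Run a series up to about 16 mW/mm² to find what your line requires.
4. Film each animal before, during and after illumination, using a fixed definition of stopping.
5. Report the paralyzed fraction and the number of animals for both groups at each intensity.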